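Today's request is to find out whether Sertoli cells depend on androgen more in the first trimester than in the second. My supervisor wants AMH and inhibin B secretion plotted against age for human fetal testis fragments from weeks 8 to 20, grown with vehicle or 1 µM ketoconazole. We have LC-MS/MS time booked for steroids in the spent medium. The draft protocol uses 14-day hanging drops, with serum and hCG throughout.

Rushing ahead could give me flat plots that I would misread as androgen independence, when the tissue had never become deficient. The hCG can cancel ketoconazole's effect on testosterone, plausibly because stimulation compensates for an incomplete block.

So my first change is to remove hCG from the shared medium and add no LH. Even the older controls should secrete enough testosterone to reveal inhibition. Each fetus will supply vehicle and ketoconazole arms, both in 0.1% DMSO, plus a separate arm with 1 IU/mL hCG to show responsiveness. I will replace all medium every 48 hours and pool it per fragment across the 14 days.

Before touching AMH or inhibin B, I need paired tests confirming androgen suppression at each age. The percentage is 100 × (1 − treated/mean vehicle value for that fetus). I expect testosterone to fall by about two thirds early on and by a third or somewhat more later. Unchanged Sertoli hormones in older tissue might therefore just reflect milder deprivation.

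The evidence for masking is thin and varies between laboratories, so I will check it in our first samples by running both treatments with and without hCG.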